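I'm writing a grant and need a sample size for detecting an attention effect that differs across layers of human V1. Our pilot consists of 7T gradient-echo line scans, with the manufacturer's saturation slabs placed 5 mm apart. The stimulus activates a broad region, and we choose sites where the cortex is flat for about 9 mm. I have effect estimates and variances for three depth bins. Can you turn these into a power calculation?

Each point in a line scan sums all the signal left across the slice at that readout position. Thick slabs suppress gradually at their edges, so your bins may include curved cortex far beyond the 5 mm gap. That can dilute layer differences, and correcting it changes the noise, so both inputs to your calculation are provisional.

First, image the line with phase encoding and your functional timing, with and without saturation. Start at +5 or +6 mm and close the gap in steps. Some installations achieve about 7–9 mm at +4 mm, but others get there only with overlap. Go below zero only while the centre retains enough signal, since even a positive gap can cost a third or so.

At each step, average about ten transverse profiles and measure half-maximum width, centre retention and the share of signal outside your patch. Adopt the narrowest setting with adequate temporal SNR. A realistic 6–9 mm should suit your sites, whereas 4 mm would call for sharp, thin inner bands with thick outer ones.

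If the setting changes, repeat the pilot and calculate power from that.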